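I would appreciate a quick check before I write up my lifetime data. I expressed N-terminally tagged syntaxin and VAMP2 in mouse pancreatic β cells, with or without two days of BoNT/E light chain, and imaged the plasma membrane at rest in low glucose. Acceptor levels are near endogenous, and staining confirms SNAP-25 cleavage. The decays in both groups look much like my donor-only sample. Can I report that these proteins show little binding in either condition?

A hasty comparison with neurons would wrongly suggest that your probes have missed a persistent pool. In presynaptic boutons, about 12–16% binding survives cleavage of the unlabelled SNARE, probably because active zones promote binary complexes. You are imaging resting β cells, where binding to VAMP2 is normally under 2%, so there is no comparable pool to persist. Go ahead with your usual two-exponential fit, take the normalised fast amplitude as the bound fraction, and compare it with the donor-only value. Report little or no detectable binding in both groups.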